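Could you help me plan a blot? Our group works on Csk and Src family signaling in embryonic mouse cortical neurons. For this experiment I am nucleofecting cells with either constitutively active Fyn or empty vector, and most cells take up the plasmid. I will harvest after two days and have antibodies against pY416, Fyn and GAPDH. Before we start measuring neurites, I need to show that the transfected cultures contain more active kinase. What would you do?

Use an ordinary whole-lysate blot. Lysates can mislead when activation is confined near the plasma membrane, as after Csk knockdown, because unaffected internal kinase probably dilutes the change. That situation calls for surface biotinylation and recovery of the associated kinases. You are expressing constitutively active Fyn, which raises activity throughout the cell, so the lysate should show it. A surface pull-down and its input would rise together, and their ratio could stay flat.

1. Split each neuron preparation between Fyn and empty vector, and handle the pair together. Count independent preparations as your replicates.
2. At two days, put the dishes on ice and rinse with cold PBS.
3. Scrape into RIPA buffer containing fresh protease and phosphatase inhibitors, including orthovanadate. Leave on ice for 20 minutes, then clarify in a cold centrifuge.
4. Measure protein, equalize the concentrations, and boil for five minutes in reducing SDS sample buffer.
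5. Run a dilution series to find a load at which the control is detectable and the Fyn sample is unsaturated.
6. Run each pair on the same gel, transfer, block in BSA, and probe for pY416 and GAPDH. Probe a duplicate blot for Fyn to confirm expression.
7. Divide pY416 by GAPDH in each lane, then divide each Fyn value by its paired vector value.
8. Test the log fold changes against zero with a one-sample t test. Use the scatter in a pilot to choose the number of preparations.

Report total Fyn beside pY416, since the increase will reflect both extra kinase and its activation state. The phospho-antibody also recognizes Src, so describe the signal as active Src family kinase. If it rises consistently and Fyn expression is confirmed, go ahead with your neurite measurements.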